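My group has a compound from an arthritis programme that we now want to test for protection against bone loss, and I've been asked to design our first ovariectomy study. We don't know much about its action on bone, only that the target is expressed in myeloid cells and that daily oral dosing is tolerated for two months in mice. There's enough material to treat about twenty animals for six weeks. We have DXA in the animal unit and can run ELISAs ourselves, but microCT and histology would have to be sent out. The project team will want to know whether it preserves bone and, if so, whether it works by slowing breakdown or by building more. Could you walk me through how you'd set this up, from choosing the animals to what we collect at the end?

I'd run a six-week prevention study with trabecular bone volume by microCT as the primary endpoint, since DXA can miss trabecular loss.

1. Use female C57BL/6J mice aged 12 to 16 weeks, as older ones have little femoral trabecular bone to lose. Randomise by weight and baseline DXA.

2. Allocate ten each to sham plus vehicle, ovariectomy plus vehicle, and ovariectomy plus low or high dose compound. Add an ovariectomised alendronate group as a positive control. If you expect only partial protection, use one dose and 15 to 18 per group.

3. Start dosing a day or two after surgery, including the dose effective in arthritis. Weigh weekly and repeat DXA at six weeks.

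4. Bleed at two weeks and termination, at the same hour after a six-hour fast. Store aliquots at minus 80 for CTX (breakdown), P1NP (formation) and TRAcP 5b (osteoclast number).

5. Inject calcein, 20 mg/kg intraperitoneally, seven and two days before culling, to measure formation rates.

6. Weigh the uterus, since atrophy confirms ovariectomy. Fix femurs, tibiae and lumbar spine for 24 to 48 hours, then store in 70% ethanol. Order microCT first, then TRAP staining and undecalcified histomorphometry if bone is preserved.

A myeloid target suggests slower breakdown, so expect lower CTX, often with formation falling too. Building bone would show as P1NP and formation rates above ovariectomised controls.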